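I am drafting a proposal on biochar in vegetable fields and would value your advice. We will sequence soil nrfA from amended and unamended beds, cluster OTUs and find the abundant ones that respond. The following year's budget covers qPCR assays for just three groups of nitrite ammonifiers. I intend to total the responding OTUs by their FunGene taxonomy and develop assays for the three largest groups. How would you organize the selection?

A quick ranking could spend your assay budget on minor groups. With plain FunGene lineages, many abundant, treatment-responsive nrfA OTUs in agricultural soil are called only Bacteria. Drop them and you may lose your main responders; pool them and you have a category that no specific assay can target. A clade-labeled database leaves far fewer in that state.

Why this happens is unsettled. The history of nrfA may conflict with organismal taxonomy, spreading one taxon across several gene clades and confusing the classifier. Alternatively, the clade database may simply contain closer references, such as soil clones. The answer does not change your plan, because the following steps provide for both.

1. Obtain nrfA references that have established clade assignments. Add environmental clones falling within those clades, particularly soil clones, and pad any ranks they lack.
2. Rewrite the lineages in the form `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Use each gene sequence's own assignment, and never guess a clade from the name of its host.
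3. Put the OTU representatives through classify.seqs in mothur with the Wang method and a cutoff of 50. This refers to bootstrap support, so it does not mean 50% identity. It is a practical setting that has not been shown to be the best.
4. Tabulate the clade and deepest supported taxon of each responder. Mark those matching only clones as clade-only, and keep the remaining unclassified OTUs visible as separate rows.
5. Total the responders within these groups, keeping increases and decreases apart, and rank the candidates.

The known benefit concerns abundant responders in one agricultural soil setting. It is a gain in naming, with improved accuracy unproven, and the overall biochar trend should look much the same either way. Choose your three targets from this table, design primers from their actual sequences, and describe any clone-only target in the proposal as a gene clade.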